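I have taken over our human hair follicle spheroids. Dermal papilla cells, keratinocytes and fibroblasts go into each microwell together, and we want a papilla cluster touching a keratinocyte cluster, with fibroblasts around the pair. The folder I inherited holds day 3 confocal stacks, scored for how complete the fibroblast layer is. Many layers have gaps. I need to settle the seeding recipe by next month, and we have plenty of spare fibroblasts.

Before adding fibroblasts, I should ask what else they could cover. In mouse embryo models, endoderm cells bind embryonic stem cells more strongly than trophoblast cells do. When scarce, they leave room for trophoblast to attach. When plentiful, they can wrap the embryonic cluster and shut trophoblast out, with no change in adhesion preferences.

I don't know our ranking, so I will make doublets of each unlike pair and measure contact angles after an hour. Larger angles suggest stronger adhesion. If fibroblasts beat keratinocytes for either papilla contact or overall coverage of that cluster, they must stay too scarce to enclose it during sorting.

I will fix the other two inputs, try half, current and double fibroblast numbers, and stain all three types on days 1 and 3. Our coverage score would reward a perfect coat around papilla cells alone, so I will also record direct papilla–keratinocyte contact and which clusters lie inside. The chosen dose must preserve contact and eventually cover both.

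Even the mouse findings are mixed across labs, and their cell numbers won't transfer. This series will check whether the effect applies here.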